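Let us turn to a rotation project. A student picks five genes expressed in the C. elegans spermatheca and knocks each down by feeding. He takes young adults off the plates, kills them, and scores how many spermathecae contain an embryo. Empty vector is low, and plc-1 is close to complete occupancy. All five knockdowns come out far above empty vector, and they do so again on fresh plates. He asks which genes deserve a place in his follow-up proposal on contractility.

All five do, and he can say so today.

Some of you will hesitate because these worms were crawling until he killed them. Think about when that matters. Body movement may help force an embryo out of a feeble spermatheca, so a knockdown can give an ordinary count even though it fails when the animal is held still. That is why we film immobilized worms before rejecting a gene whose count looks normal.

Now look at his results. How many of his candidates have a normal count? None of them does. Whatever help movement gave, it did not conceal these phenotypes, and he is rejecting nothing. He is using occupancy to promote genes, which is a job it does well. His controls behaved, and the increases repeated.

So he takes the usual course. He reports each occupied fraction beside the controls, ranks the genes by the size of the increase, and puts all five in the proposal. Whether the embryos are stuck or merely slow is a good question for that follow-up work, but his selection does not have to wait for the answer.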